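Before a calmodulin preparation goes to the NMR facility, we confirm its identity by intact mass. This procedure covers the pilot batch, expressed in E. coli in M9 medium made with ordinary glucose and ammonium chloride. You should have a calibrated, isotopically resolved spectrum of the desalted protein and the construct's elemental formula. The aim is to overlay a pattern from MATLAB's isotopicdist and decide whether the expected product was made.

Peak positions from isotopicdist become suspect when its abundances are edited to nearly 100% ¹³C and ¹⁵N. Protein peaks may then be off by 15 ppm or more, although evidence for that size is sparse, and a direct centroid calculator such as emass is needed. This batch grew on ordinary nutrients, so it has the natural abundances for which isotopicdist was designed. Use the function as usual.

1. Confirm that the formula describes the mature protein. Account for tag remnants and removal of the initiator methionine, because either changes the mass of the whole envelope.

2. Run isotopicdist with its default abundances. Choose a peak width similar to the measured one, so that the two traces are easy to compare.

3. Put both patterns on the same axis. For a positive ion of charge z, convert each neutral mass M using m/z = (M + 1.007276z)/z, which accounts for the added protons.

4. Choose a strong charge state without overlapping signals, and scale each pattern so that its highest peak is 100. Weak signals give unreliable relative heights.

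5. Compare corresponding peaks near the center of the envelope, calculating the error in ppm as 10⁶ × (observed − calculated)/calculated. Do not assume that the first visible peak is monoisotopic, because that peak is usually too faint to see in a protein this large.

6. Repeat the comparison for another charge state. Accept the batch if the positions agree within the instrument's normal tolerance and the envelope shapes match. No enrichment search is needed, since no label was supplied.

7. If the patterns disagree, check the calibration and the chemistry. An extra 16 Da suggests oxidation, 22 Da suggests sodium, and 38 Da suggests calcium or potassium.

8. File the overlay with the formula, settings, and mass errors, so that someone else can reproduce the identification.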